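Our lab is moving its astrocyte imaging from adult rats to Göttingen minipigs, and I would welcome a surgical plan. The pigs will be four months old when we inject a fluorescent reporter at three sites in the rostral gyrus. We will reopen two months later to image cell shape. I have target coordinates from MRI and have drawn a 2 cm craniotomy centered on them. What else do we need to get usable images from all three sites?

The most important change is to move the craniotomy laterally, so that your targets lie in its medial half. Centering assumes that bone and cortex stay aligned, but a growing pig's skull remodels while its brain tilts relative to it. In young Yucatans, lateral cortex disappears under bone within roughly one to three and a half months, whereas medial cortex stays in view. That evidence is qualitative, with no known safe margin, so use your first animal to verify the direction in Göttingens.

1. Make room by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg.

2. Slide a flat, transparent PDMS silicone disk 5–10 mm under the dural edges. Otherwise, healing dura adheres to the cortex and tears it on removal. Glue the disk to the dura, because loose disks migrate and sutures tear through.

3. Inject through the disk in a front-to-back row in the medial half. Allow for the objective's width and avoid the sagittal sinus and its veins. Photograph each site with its neighboring vessels and measure its distance from the rim.

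4. Line the hole with a rigid polypropylene ring to limit ingrowth. Keep it separate from the disk, since an attached rim makes insertion traumatic. Close the skin over everything, as pigs rub their heads.

5. At two months, match the vessels to your photographs and image the most medial sites first. If one is absent, trace its vessels to the rim, most likely the lateral one. Remove bone there, resecure the disk, and check fluorescence before calling the injection a failure.

6. If the entire field is opaque, look for a new membrane under the disk. Remove it and fit a fresh disk.

7. Repeat the rim measurements, and use the changes to position the hole in later pigs.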